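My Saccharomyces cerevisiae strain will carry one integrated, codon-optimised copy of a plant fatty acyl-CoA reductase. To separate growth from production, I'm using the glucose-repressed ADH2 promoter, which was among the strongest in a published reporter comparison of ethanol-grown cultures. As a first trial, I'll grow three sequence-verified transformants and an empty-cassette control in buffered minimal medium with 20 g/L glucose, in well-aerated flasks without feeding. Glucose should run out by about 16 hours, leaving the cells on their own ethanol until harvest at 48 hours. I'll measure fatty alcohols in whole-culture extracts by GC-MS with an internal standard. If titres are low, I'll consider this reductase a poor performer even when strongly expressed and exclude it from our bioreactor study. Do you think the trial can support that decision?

Let's see what a low titre could mean. Sequence-verified transformants make a broken construct unlikely, whole-culture extraction catches both retained and secreted product, and the internal standard and empty cassette cover recovery and background. Glucose repression should lift once the sugar is gone.

But the promoter earned its ranking in cells growing on ethanol, with carbon available and protein synthesis running. How much of that do yours get? Twenty grams of glucose gives perhaps eight of ethanol, some of which evaporates. That supports only one or two further doublings, after a diauxic lag that can be slow in minimal medium. The reductase starts from almost nothing, and the ethanol may be gone well before 48 hours. You could get decent expression, but the reporter ranking doesn't establish it.

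And a reporter only has to accumulate, whereas your enzyme then needs acyl-CoA and NADPH. Glucose depletion activates Snf1, which helps switch on ADH2 but also inhibits acetyl-CoA carboxylase and promotes fatty acid breakdown. So the enzyme arrives just as its substrate supply is likely to tighten, with the remaining carbon running down. A fed bioreactor needn't share that limit.

Would your controls reveal this? All three transformants would suffer alike, and the empty cassette should make little either way. Even a strong band on a blot wouldn't show that the enzyme had substrate. A high titre would be informative, but a low one could come from a perfectly good reductase.

So I wouldn't exclude it on this trial as designed. Run it with a reductase known to work well in yeast, in the same cassette and locus, and measure your enzyme's protein level during the ethanol phase. Drop it only if it is well expressed and still makes little while the benchmark produces well.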